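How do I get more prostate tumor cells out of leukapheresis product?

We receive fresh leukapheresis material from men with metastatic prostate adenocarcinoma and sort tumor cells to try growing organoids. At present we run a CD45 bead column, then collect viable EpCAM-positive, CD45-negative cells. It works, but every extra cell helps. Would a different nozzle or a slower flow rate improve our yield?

Check your selection first. Both the column and the gate can remove tumor cells that carry CD45, perhaps borrowed from leukocyte vesicles. The gain in your material is uncertain, so try an undepleted aliquot.

Mark white cells with a single-color cocktail of CD3, CD14, CD16, CD19, CD20 and CD56, dropping CD56 for neuroendocrine disease. Take all cocktail-negative, EpCAM-positive cells, letting CD45 only split them into two tubes. Give cocktail-positive, EpCAM-positive events a third tube, as CD3, CD14 or CD16 can appear on tumor cells too. Check those by microscopy, and ideally copy number, before using or discarding them.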